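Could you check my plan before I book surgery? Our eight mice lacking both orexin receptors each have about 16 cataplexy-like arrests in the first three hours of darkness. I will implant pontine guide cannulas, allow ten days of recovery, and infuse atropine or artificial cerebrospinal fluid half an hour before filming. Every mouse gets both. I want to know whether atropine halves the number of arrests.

Plan on about 0.8 arrests per vehicle session. Pontine cannulation plus infusion shortly before recording can remove about 95% of arrests, although intraperitoneal saline leaves them near baseline. Eight mice might then reveal a large increase, but atropine would have almost nothing to suppress.

The evidence for that figure is thin, so implant a few mice first and count arrests after recovery, with and without vehicle. Pilot habituation, longer recovery or remote infusion, all unproven remedies. Test atropine only once vehicle counts have risen, and size the experiment from those counts.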